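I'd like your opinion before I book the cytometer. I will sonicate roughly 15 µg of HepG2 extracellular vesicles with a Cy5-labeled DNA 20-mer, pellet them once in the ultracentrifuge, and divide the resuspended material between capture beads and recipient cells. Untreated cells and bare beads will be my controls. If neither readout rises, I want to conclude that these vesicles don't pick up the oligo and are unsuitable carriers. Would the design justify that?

No. At this scale, a single ultracentrifugation after loading eliminates nearly all oligo signal from HepG2 vesicles on capture beads. You could get your negative result even if the oligo had associated with them. Poor vesicle recovery is one possible reason, and release of weakly bound oligo is another.

Test association and delivery separately. For association:

1. Load a batch large enough for two 15 µg portions. Ultracentrifuge one and leave the other unspun.
2. Bind each to 4 µL of 4 µm aldehyde/sulfate latex beads. Prepare beads with oligo alone too, because bare beads won't reveal direct sticking.
3. Stain for CD63 and record its intensity along with Cy5. The beads can saturate at this ratio, so dilute the portions equally until CD63 reflects the amount of vesicles.
4. Judge association from the unspun portion against the oligo-only beads.
5. Look at what the spin changed. Lower CD63 and Cy5 together indicate vesicle loss or poor capture, and the first thing to try is a larger prep, checked again. Lower Cy5 alone indicates leaking or loosely held cargo, and scaling up may not help. If both persist, the signal survives cleanup, though delivery still needs testing.

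For delivery, which is the more important change:

1. Load fresh vesicles and put the entire mixture on the cells, with no spin.
2. Treat parallel wells with free oligo at an identical final concentration, calculated as total oligo divided by well volume. Untreated cells can't account for oligo that enters on its own.
3. Incubate both for the same time, such as 4 or 8 hours, then wash, fix and run flow cytometry.
4. Compare intensities across replicate wells, allowing for the possibility that any gain is small.

Base your verdict on these carriers on whether the whole mixture outperforms the matched free oligo.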